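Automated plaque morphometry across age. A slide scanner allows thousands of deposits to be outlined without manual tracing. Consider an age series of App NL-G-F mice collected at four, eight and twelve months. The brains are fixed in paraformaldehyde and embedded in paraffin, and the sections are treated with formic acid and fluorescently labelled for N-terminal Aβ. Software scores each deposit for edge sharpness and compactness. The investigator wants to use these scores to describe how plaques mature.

Plaque outlines in knock-in mouse sections depend partly on the fixative. Paraformaldehyde followed by formic acid can make them diffuse, even though human plaques tolerate similar handling, and software will faithfully score that haze. Instead, perfuse with saline and immediately immerse the brains for one day in Davidson's fluid (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3), which gives solid plaques. Because the evidence is qualitative, fix one hemisphere in paraformaldehyde in a few animals and scan both halves identically. Do not interpret features that change with fixative as maturation.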